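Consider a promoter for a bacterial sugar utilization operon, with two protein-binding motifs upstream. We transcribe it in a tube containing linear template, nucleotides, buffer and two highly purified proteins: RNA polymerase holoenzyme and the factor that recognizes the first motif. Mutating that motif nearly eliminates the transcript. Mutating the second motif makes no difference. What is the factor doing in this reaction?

Most of you would compare each mutant with wild type and call the factor an activator. Here, you would be right. In cells, an essential site might instead keep a repressor from acting at the apparently idle site, and you would need a double mutant to find out. But this tube contains only polymerase and our factor, so there is no repressor to restrain. Divide each mutant's transcript yield by the wild-type yield, confirm with the usual control omitting the factor, and report activation under these conditions.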